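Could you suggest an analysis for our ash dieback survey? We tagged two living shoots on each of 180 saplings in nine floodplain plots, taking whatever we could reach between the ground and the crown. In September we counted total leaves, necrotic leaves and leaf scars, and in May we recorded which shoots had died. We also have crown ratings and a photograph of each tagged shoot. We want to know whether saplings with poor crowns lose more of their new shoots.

The usual approach is to pool shoots within each crown class, but that can make your sickest saplings look healthy. Their reachable living shoots are often vigorous collar sprouts, which can show little leaf necrosis and almost no death by spring, despite their susceptible hosts and extra leaves. If half a class's shoots are sprouts that survive, its apparent mortality is halved.

1. Recover shoot origin from your photographs.
2. Plot necrosis and mortality against origin and leaf count within plots.
3. Separate shoots with more than 20 leaves, adjusting that cutoff if your graphs warrant it. If they are rare, exclude and report them.
4. Code deaths from girdling below the annual growth as missing.
5. For ordinary shoots, fit linked binomial models with tree and plot random effects. Predict necrosis from crown status and tree cover, if available, then mortality from those variables plus necrosis probability and defoliation.
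6. Refit with all shoots and report how the crown effect changes.

The evidence on sprouts is thin, so step 2 matters. Their survival does not demonstrate lasting resistance.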